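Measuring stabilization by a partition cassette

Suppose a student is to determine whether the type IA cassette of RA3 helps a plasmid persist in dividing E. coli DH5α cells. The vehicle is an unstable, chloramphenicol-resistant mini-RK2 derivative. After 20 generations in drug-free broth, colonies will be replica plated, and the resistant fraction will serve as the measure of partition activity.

A simple comparison with and without the insert can miss a working cassette, because the backbone affects the answer. Between lac operators, the RA3 cassette gives only about one tenth retention, much like the vector alone. When the backbone also carries lacIq, approximately two thirds of cells retain it. No type IA cassette should be declared inactive until it has been tried in this arrangement. The student should therefore flank the whole cassette with symmetric lac operators, add lacIq outside them, and passage it without IPTG beside the equivalent empty plasmid.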